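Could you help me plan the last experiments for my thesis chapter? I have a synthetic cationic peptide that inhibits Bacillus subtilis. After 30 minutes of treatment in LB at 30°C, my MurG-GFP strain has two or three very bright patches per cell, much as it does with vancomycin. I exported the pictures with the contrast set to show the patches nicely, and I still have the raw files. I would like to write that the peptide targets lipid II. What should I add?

Reopen the raw files and look between the patches, because the patches alone cannot support your claim. Valinomycin produces them too, simply by depolarizing the cell. MurG apparently binds without the membrane potential and follows fluid lipid domains. Depolarization clusters MreB, which is thought to gather some of those domains while leaving others intact. Your contrast setting may hide the dim signal that separates these possibilities.

1. Titrate your peptide, valinomycin, vancomycin and nisin to cut exponential growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and include a control in that medium.
2. Treat at an OD600 near 0.3, since the normal pattern changes with growth phase. Image at 10 and 30 minutes, and discard cells that have lost phase density.
3. Using identical settings that reveal the small foci in untreated cells, record large foci, small foci and cytosolic fluorescence separately. Surviving small foci resemble valinomycin. Their disappearance resembles vancomycin. Added cytosolic fluorescence resembles nisin, which binds lipid II and forms pores. Your early images matter, because small foci also thin out during longer valinomycin treatment.
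4. Stain with DiIC12, which should show similar clustering of the fluid domains.
5. Test for depolarization with DiSC3(5) and GFP-MinD together. Your peptide could interfere with the dye, and MinD responds to some drugs that do not depolarize.
6. Overlay two GFP-MreB frames taken 30 seconds apart. Complete overlap indicates that wall synthesis has stopped, whereas movement continues under valinomycin. Judge only unclustered MreB on the membrane, since membrane-active drugs can create static clusters.

Build the chapter's conclusion on steps 5 and 6. Even arrested synthesis would not prove lipid II binding. The MurG patterns rest on one drug per class, and earlier work called MurG insensitive to depolarization, so confirm that your own references behave as described.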